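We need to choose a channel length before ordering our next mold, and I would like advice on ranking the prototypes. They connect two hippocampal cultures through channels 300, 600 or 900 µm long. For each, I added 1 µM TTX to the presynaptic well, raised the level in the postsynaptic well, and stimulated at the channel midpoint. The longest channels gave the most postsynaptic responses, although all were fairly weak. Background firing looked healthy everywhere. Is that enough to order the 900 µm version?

Hold the order, because your ranking may reflect distance from the TTX. The drug can suppress the great majority of evoked responses even when flow should exclude it, and healthy background firing does not rule that out. Your longest channels put the electrode farthest from the drug. Whether that distance protects axons is untested, but you can remove the ambiguity.

Repeat the comparison on fresh cultures with 50 µM CPP and 50 µM CNQX in the presynaptic well. They suppress synaptically driven bursts there and leave axons excitable even if they enter the channels.

For every chip, collect untreated responses first. Add the blockers, keep the postsynaptic level about 2 mm higher, let 20 minutes pass, and deliver identical pulses. Include medium-only exchanges for each length. Tally spikes per electrode in both wells over the 10–300 ms after each pulse.

Confirm that presynaptic bursting stops and postsynaptic responses hold near baseline. Investigate any drop as possible blocker leakage, which could also vary with length. Then rank the designs on the validated responses.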